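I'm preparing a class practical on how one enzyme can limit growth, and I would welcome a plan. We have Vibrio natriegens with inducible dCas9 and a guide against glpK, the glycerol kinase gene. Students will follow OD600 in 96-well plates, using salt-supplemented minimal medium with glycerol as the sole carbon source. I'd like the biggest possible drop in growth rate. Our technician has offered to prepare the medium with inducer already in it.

Ask for the inducer as a separate tenfold stock. Adding it after growth on glycerol has begun can cut the lowest rate to around half of what premixed medium gives, perhaps because cells with feeble knockdown get no head start during lag. This is unconfirmed for your organism, so rehearse both schedules before class.

Have students wash inducer-free exponential cells, dilute them to OD600 0.1, and pipette 180 µL per well. They should read at least every 15 minutes and add 20 µL of stock as soon as ln(OD) climbs linearly. Uninduced wells get the same volume of solvent.

Watch closely, because this species grows fast. Blank-corrected OD must still have room to rise more than eightfold, or the glycerol may run out before existing kinase is diluted.

Leave the reader running for 24 hours. Students can then plot short-window slopes of ln(blank-corrected OD) and set the minimum against the pre-induction slope and an induced non-targeting control at equal density. Add glucose to a few wells, where renewed growth will point to a block in glycerol use.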